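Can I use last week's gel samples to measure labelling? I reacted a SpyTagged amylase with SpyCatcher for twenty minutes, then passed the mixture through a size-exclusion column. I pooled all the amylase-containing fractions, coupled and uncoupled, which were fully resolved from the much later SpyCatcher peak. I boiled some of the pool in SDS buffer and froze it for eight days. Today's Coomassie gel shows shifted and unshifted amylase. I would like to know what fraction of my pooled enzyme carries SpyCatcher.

Yes, quantify that gel as usual. Stored SDS samples are a concern when both unreacted partners remain in the tube, because coupling can apparently continue after boiling and inflate the shifted band. Your column removed the free SpyCatcher before denaturation, so the uncoupled amylase had nothing to react with during those eight days. Subtract the background, divide each band's intensity by its molecular mass, and divide the conjugate's value by the sum of the two. That estimates the coupled fraction of your pool, and you have no need to repeat the preparation.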